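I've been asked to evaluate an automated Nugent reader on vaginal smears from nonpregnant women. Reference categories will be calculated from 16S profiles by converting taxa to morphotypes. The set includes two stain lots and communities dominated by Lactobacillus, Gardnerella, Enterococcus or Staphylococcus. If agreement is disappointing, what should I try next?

My reference is itself a prediction, and it stretches a rule over organisms the rule wasn't meant for. An untested reference can make a faithful instrument look wrong. Mine calls the Enterococcus and Staphylococcus slides intermediate, so I might end up retraining the machine to give answers that microscopists wouldn't.

Human readers most often give those communities 0–3, despite their few Lactobacillus reads. Since the reason is unknown, I can only suspect that software will do likewise.

I'll first split the disagreements by community subtype, keeping those two separate. Then I'll get blinded manual scores and compare the machine with them, reviewing disputed slides for rods and cocci separately. If my calculation is at fault, machine and microscopist should agree on low scores where I predicted 4–6. In that case I'll replace the calculated labels with observed ones.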